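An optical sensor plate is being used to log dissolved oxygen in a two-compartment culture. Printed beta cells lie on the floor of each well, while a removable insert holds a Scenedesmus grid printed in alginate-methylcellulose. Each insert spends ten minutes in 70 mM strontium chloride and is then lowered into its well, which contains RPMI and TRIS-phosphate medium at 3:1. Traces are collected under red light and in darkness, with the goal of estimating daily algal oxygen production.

The telling detail is that each insert goes from strontium to RPMI-rich medium with nothing in between. That sequence can kill Scenedesmus over several days, whichever instrument is watching.

Consider what produces the trace. Oxygen changes at a rate equal to photosynthesis minus respiration plus exchange with the air. After correcting for exchange, the light slope minus the dark slope approximates photosynthesis, which is the number of living algae multiplied by their average output. A falling value could therefore mean either that co-culture suppresses output or that preparation doomed the cells. The trace cannot distinguish these, and neither can the appearance of a fresh grid.

It follows that the loss must be prevented at the transfer. Lift each insert from the crosslinker directly into ammonium-free TRIS-phosphate medium, keep the grid submerged for five minutes, and then seat it in its well. The timing is empirical, as the mechanism is unresolved, and half a minute is far too short.

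Because support comes from one strain, run untreated grids and grids held in algal medium alongside, verifying their condition by chlorophyll fluorometry on days one, four and seven.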